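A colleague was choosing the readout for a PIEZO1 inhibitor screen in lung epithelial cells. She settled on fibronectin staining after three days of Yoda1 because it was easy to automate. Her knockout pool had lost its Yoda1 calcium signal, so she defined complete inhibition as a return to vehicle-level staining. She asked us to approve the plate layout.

Even a perfect inhibitor might miss that floor. PIEZO1 loss often removes multi-day Yoda1 effects, but a silent calcium trace cannot promise it, and reports conflict. Check first by staining knockout and scrambled-guide cells, with time-matched vehicle, in three or more independent experiments. For each candidate readout, divide the knockout's log(Yoda1/vehicle) by the control's. Screen with one that responds strongly in controls and gives a ratio near zero. Leftover induction could come from functional cells in the pool, so test validated null clones before labelling it off-target.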